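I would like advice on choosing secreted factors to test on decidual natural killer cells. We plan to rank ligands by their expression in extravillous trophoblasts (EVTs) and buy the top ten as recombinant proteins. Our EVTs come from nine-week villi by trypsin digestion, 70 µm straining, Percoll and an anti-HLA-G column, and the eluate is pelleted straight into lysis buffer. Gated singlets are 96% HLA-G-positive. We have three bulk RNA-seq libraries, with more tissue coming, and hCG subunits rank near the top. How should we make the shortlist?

What catches my eye is that the eluate went straight into lysis buffer. Villous digests contain multinucleated scraps of syncytiotrophoblast, which are dimly HLA-G-positive and can survive your whole enrichment. They are rich in hormone transcripts, so they could be supplying your leading ligands. Your singlet gate may simply hide them. If each holds ten times an EVT's RNA, one scrap per twenty objects would supply about a third of the library.

I would postpone the order and prepare the next tissue this way.

1. Hold the eluate on ice in roughly 1 mL of buffer. Skip a second column, which may just capture the scraps again.
2. Add Hoechst to an aliquot and inspect several hundred objects. Measure the small cells with single nuclei and the larger bodies, typically 25–80 µm, whose nuclei share a cytoplasm.
3. Spread the sample thinly under a microscope and remove the large bodies with a micropipette. Sequence some separately. For a crowded sample, try a strainer between your measured sizes, probably near 20 µm, and check how many EVTs you lose.
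4. Inspect 600 more objects. Seeing no large bodies means they are likely below 0.5%. Keep a portion for HLA-G and hCGβ staining.
5. Centrifuge for 5 minutes at 300 × g and 4°C, rinse in cold PBS, centrifuge again and lyse at once.
6. Confirm strong HLA-G and MMP2, with CGB genes far below the syncytial library. Check VIM, CD68 and HBB for other carryover.

Rank ligands from the cleaned libraries, favoring those consistent across donors whose receptors your natural killer cells express. Treat candidates that collapse after cleanup and are abundant in the syncytial library as probably syncytial. Do not automatically discard CSH1 or PSG genes, since EVTs express CSH1 and several PSGs themselves.

Published support for this cleanup is slim, so confirm the finalists' source in tissue sections. Leave the three existing libraries out of the ranking, because their composition is unknown.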